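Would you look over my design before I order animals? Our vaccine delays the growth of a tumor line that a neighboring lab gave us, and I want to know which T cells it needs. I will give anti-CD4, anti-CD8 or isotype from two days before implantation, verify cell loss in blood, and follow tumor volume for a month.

Your tumor will arrive while antibody is circulating, yet you have not mentioned whether it carries CD4 or CD8. Whatever its origin, it might, and direct suppression could disguise the protection you lose through depletion.

Stain that very stock with both depleting clones now, then check tumor grown in untreated mice. Proceed if it is negative. If it is positive, switch to an approach without antibody, such as hosts genetically lacking the subset, remembering that this also changes priming and needs validation. Merely injecting earlier is unreliable because the antibody persists.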